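Dye exclusion is meant to reveal which fungal spores airway cells have swallowed, since only those outside should stain. Yet outside spores can also stain poorly, probably because the cells arrest their development, and uptake is overestimated. A missing signal is ambiguous whenever the experiment can itself weaken that signal.

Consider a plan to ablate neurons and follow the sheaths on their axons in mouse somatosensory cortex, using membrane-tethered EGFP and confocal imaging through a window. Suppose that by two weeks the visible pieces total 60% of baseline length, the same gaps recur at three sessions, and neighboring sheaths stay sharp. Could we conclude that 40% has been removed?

That inference takes darkness as proof of absence, although a changed object may simply be harder to see. Like the spore still outside the cell, membrane may still lie in the gap. After axon loss, thin, dim bridges can connect the bright pieces, and confocal can miss them, probably because of its detection limit. Healthy neighbors lack such bridges, and repeat visits can miss them again. Thus 40% is probably an overestimate, by an unknown amount.

Report 60% as a likely lower bound on what remains. To measure remaining length, use two-photon excitation at 920 nm throughout, with settings that lift the bridges above background. Examine every gap in single slices, and count connected pieces and their bridges together.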